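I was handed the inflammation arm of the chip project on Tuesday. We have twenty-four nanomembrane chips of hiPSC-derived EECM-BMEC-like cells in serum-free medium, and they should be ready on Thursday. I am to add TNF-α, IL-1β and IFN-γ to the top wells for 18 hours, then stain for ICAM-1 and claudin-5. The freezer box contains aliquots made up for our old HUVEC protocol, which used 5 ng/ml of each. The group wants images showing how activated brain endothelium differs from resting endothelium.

Those aliquots would probably leave me photographing cell loss. Overnight, about 10 pg/ml of each cytokine can activate these cells, 25 pg/ml disrupts most barriers, and 50 to 100 pg/ml removes cells. That guidance rests on one line and platform, so I will pilot 0, 1, 10, 25, 50 and 100 pg/ml on ours. Before fixing anything, I will inspect every whole membrane by phase contrast, so I cannot mistake real holes for staining damage. Only then will I interpret ICAM-1 or claudin-5, choosing a dose that raises ICAM-1 while preserving coverage.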